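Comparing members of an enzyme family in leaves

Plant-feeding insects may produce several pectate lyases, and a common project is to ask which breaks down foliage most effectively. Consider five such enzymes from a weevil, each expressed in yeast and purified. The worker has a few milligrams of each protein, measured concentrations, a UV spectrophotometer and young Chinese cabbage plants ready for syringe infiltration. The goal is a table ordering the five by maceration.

Let each enzyme's pH profile choose its buffer. Using one solution throughout looks well controlled, but it can silence an enzyme whose optimum is far away, so the table would partly measure suitability to that solution.

Prepare overlapping 50 mM acetate, MES, Tris and glycine buffers covering pH 3.8 to 10, each with 0.2% polygalacturonate and 0.1 mM calcium chloride. To 190 µL, add 10 µL of desalted enzyme and read at 235 nm against a matching blank. The rate in µmol per mL per minute equals the absorbance change per minute divided by (4.6 × path length in cm).

Dialyze each protein at the pH of its highest rate, without phosphate, then centrifuge and reassay it. Infiltrate all at 0.3 mg/mL with equal calcium. Flank each patch with its own final dialysate, which reveals buffer injury, and with inactivated enzyme. Score softening apart from necrosis at five hours and daily for up to seven days, and list the pH beside every rank.

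Few enzymes have been examined this way, so test the effect by also infiltrating yours in a shared buffer.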